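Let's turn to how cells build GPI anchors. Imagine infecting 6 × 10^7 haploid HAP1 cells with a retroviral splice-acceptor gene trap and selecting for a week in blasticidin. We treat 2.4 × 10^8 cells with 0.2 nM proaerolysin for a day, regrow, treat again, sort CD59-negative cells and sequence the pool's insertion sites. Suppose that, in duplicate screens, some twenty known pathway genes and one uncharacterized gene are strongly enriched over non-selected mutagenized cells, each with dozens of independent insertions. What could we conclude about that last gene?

Proaerolysin kills cells by binding GPI-anchored proteins, and CD59 is itself GPI-anchored, so the two selections together favour cells that lack these proteins at the surface. Recovering some twenty known pathway genes shows that the screen worked as intended.

Some survivors could nevertheless owe their resistance to spontaneous mutations, with their vector insertions carried along as bystanders. Such a clone might expand and contribute many reads, but it would contribute only one or a few insertion sites. To explain this hit, dozens of independently resistant clones would have to carry insertions in the same gene by chance, and do so again in the duplicate screen. That is very unlikely. A large gene or integration hotspot could collect many bystanders, but it would also collect insertions in the non-selected cells, so that bias largely cancels.

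The selected cells also undergo regrowth and sorting that the controls do not, so a mutation that merely speeds growth could become enriched. However, a growth advantage would not carry a cell with normal GPI anchors through two toxin treatments and a CD59-negative gate. It could favour bystander insertions in the rare cells that were already resistant, but is unlikely to yield dozens of independent sites with strong enrichment twice. Likewise, a defect confined to toxin activation should leave CD59 intact, while loss of CD59 alone should leave other toxin receptors available.

The uncharacterized gene is therefore very likely required for normal surface expression of GPI-anchored proteins in HAP1 cells, and is a strong candidate for a new component or regulator of the pathway. The screen does not reveal whether it acts in anchor synthesis, attachment, remodelling or transport, or whether its action is direct. A targeted knockout with cDNA rescue, stained for CD59 and with fluorescent aerolysin, would confirm the assignment, and analysis of GPI intermediates would help locate the step.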